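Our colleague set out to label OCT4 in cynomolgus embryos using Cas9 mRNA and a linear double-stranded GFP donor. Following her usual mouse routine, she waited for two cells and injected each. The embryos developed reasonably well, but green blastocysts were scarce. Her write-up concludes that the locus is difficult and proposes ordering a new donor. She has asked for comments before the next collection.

Change the injection stage before replacing the donor. Although two-cell delivery helps in mice, cynomolgus embryos give much better knock-in as zygotes, and four-cell delivery is poorest despite being nearer genome activation. Repeat the experiment when two pronuclei are visible. For a further gain, transiently reduce competing end joining by co-injecting CasRx mRNA (100 ng/µl) and three or four POLQ guides (50 ng/µl each). The stage ranking is not established across loci, so a concurrent two-cell group given the same mix would show whether it holds here.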